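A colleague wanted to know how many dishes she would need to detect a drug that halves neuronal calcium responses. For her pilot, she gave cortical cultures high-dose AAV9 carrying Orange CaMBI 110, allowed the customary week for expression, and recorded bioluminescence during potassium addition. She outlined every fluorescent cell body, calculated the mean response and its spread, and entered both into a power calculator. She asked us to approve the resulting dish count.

The dish count should wait, because the pilot was probably recorded too late. Overexpressed Orange CaMBI 110 collects into puncta. Cells in that state still fluoresce, so she would have outlined them, but they give little bioluminescence and no response. They shrink the mean and distort the spread, corrupting both inputs to her calculation. She should look for puncta in her saved images and repeat the pilot as follows.

1. Book day 4 after transduction, since aggregation at high doses can be extensive a day later. For backup, transduce other dishes on later dates.
2. Count punctate cells under high magnification daily from day 3. The timing is only loosely established and may run later with less virus, so these counts decide.
3. Proceed when fluorescence is diffuse and a sister dish gives measurable light that rises with potassium. If light is scarce, allow another day only for faint, evenly filled cells. Replace punctate cultures and image earlier or try less virus.
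4. Reject punctate cells before opening any traces, and state the fraction rejected.
5. Record in 100 µM furimazine with a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. Stimulate with about 30 mM final potassium.
6. Correct these short recordings for substrate consumption by fitting unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with starting level B₀, plateau P and decay rate k. The response is L(t)/B(t) − 1, where L is background-subtracted luminescence.
7. Confirm that diffuse cells brighten while a calcium-insensitive luciferase barely changes.

She can then recalculate using the new mean and the variation between dishes. Even healthy responses will be modest, as the sensor's whole range is only around threefold. The drug experiment must follow the same schedule and exclusion rule for that estimate to hold.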